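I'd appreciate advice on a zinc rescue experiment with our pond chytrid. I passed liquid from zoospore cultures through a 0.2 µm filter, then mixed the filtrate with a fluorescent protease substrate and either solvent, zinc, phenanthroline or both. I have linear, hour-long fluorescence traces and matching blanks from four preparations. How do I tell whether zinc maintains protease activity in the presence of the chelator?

Go ahead and compare the reaction rates. A follow-up period in chelator-free medium is useful when intact spores might survive without growing, which hides protection from an area measurement. Your filter removed the spores, and the traces directly report the activity you care about.

Fit a slope to each trace and subtract its matching blank's slope. Within each preparation, take the rate with both compounds minus the rate with phenanthroline alone, then report the mean difference and its confidence interval. A reliably positive difference means more activity remains with zinc, possibly because it binds the inhibitor.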